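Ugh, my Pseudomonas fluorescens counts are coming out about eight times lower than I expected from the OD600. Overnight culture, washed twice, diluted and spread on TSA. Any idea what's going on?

My best bet is the OD conversion, especially if it was borrowed from E. coli or another instrument. CFU per OD unit varies severalfold with strain, growth phase and spectrophotometer. If you read the OD before washing, though, suspect lost cells first, because Pseudomonas pellets can be loose. Spin at about 5,000 g for 10 minutes, pipette off the supernatant, and read the final suspension diluted to an OD of 0.1 to 0.4.

Clumping comes next, since each aggregate gives only one colony. Resuspend thoroughly in a small volume before topping up, and try 0.01 to 0.05% Tween 80 in the diluent. The cells could also be stressed, so grow and incubate at 25 to 28 °C, wash in PBS rather than water, and plate within 30 minutes using a cool spreader.

Eightfold is also suspiciously close to tenfold, so check that your calculation includes the 0.1 mL plated before repeating anything.

Then take one culture, measure OD and CFU before and after washing, and look at a wet mount. If both fall together, you are losing cells in the spins. If only CFU falls, it is clumping or death, and the microscope will show any clumps. If CFU per OD is equally low in both and the cells are single, make your own calibration, or use an exponential culture, which carries fewer dead cells.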